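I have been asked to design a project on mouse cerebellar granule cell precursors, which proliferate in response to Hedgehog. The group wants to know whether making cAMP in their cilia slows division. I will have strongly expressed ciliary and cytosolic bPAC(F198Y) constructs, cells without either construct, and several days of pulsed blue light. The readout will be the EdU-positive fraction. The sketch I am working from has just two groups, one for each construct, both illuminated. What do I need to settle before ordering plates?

I should plan for the cytosolic enzyme to be active and give each construct its own dark comparison. In GPR161-null human forebrain organoids, strongly expressed bPAC under prolonged light reduces ventral progenitors, a Hedgehog-driven population, even without ciliary targeting. That effect isn't established for mouse granule precursors, but I cannot presume the cytosolic group will do nothing. If both enzymes slow division, the two-group sketch could show no difference and persuade me that the ciliary one had failed.

1. I will divide each cell preparation into ciliary, cytosolic and no-bPAC cultures, all with the same Hedgehog stimulation.

2. I will split each of those into lit and dark plates, using the full light dose and duration intended for the project.

3. I will label them with EdU together and calculate each construct's response as its dark positive fraction minus its lit positive fraction.

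4. I will compare lit cytosolic cells with lit cells lacking bPAC. If the cytosolic fraction is lower, that construct is not an inert control. The lit and dark plates without bPAC will tell me whether light itself affects these cells.

5. If the ciliary construct lowers labelling, I will say that activating it is sufficient. I will not say that the cAMP must come from cilia.

Is this sure to work? I can rely on the comparisons to measure each construct's light response without assuming that the other is inactive. Treating the cytosolic enzyme as active is only my starting assumption in this tissue, and step 4 checks it. What I cannot count on is recovering specificity by dimming the lamp. In the organoids, cAMP outside cilia may act even at low doses, so any dimmer setting I tried would need the same check.

I will order plates for six groups and keep the cytosolic cultures among the treatments until I have shown compartment specificity at our settings.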